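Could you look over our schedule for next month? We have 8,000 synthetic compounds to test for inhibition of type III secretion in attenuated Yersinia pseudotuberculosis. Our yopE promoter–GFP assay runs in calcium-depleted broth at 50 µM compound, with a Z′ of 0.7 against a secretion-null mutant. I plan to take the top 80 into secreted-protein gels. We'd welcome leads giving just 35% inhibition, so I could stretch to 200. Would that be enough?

Even 200 could miss them, so assay secretion for all 8,000. GFP depends on feedback that probably needs about 70% inhibition, meaning your 35% leads may rank among the inactives. Your Z′ only demonstrates sensitivity to complete blockade.

Switch to YopM–β-lactamase. After treatment, mix 10 µl of cleared supernatant with 10 µl of 500 µg/ml nitrocefin and read at 490 nm after 30 minutes. Score density-adjusted inhibition as (vehicle − compound)/(vehicle − null), and send reproducible hits to gels whatever GFP does. Evidence for the threshold is slim, so check both assays against gels with a titrated partial inhibitor.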